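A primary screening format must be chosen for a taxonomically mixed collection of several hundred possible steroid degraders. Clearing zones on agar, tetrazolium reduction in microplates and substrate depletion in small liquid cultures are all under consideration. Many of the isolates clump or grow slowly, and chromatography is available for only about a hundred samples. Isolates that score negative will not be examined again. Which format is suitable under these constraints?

Substrate depletion in small liquid cultures is the most suitable format, provided it is read by a cheap assay and chromatography is reserved for confirmation. False negatives are permanent here, and depletion is least affected by clumping or slow growth. Clearing zones can miss organisms that need contact with the substrate, while tetrazolium reduction varies between taxa and is weak in slow growers.

1. Grow duplicate 1 mL cultures with 0.5 to 1 mM steroid in mineral medium containing vitamins and about 0.01% yeast extract, so that fastidious isolates are retained.
2. Run each sterol or hormone in parallel with no carrier, with 0.5 to 1.5% methyl-beta-cyclodextrin and with 0.05 to 0.5% tyloxapol, checking tolerance on a known substrate. Some actinobacteria need a particular carrier for a given steroid, so a single condition could lose them.
3. Prepare separate sets for harvest at about two and five weeks, with sterile, killed-cell and known degrader controls for each condition.
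4. Extract whole cultures, because steroids stick to cells and walls.
5. Measure the remainder enzymatically, using a cholesterol oxidase kit for cholesterol or a total bile acid kit for bile salts. Check recovery and carrier interference with spiked cultures first.
6. Retain every isolate that is positive or borderline in any condition, and repeat any failed culture before scoring it.

Spend about 20 chromatography samples validating the assay beforehand and the rest on ambiguous results and representative hits, since signal loss can reflect mere transformation. For steroids without a convenient assay, use thin-layer plates if these fall outside the limit. Otherwise, measure protein gain over a matching steroid-free control.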